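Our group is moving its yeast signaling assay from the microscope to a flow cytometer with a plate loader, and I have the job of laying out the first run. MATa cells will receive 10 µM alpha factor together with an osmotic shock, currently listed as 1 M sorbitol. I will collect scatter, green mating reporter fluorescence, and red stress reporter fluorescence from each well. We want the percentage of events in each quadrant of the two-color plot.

Each dot on a cytometer plot is a particle crossing the laser, whether or not it is alive. A dead yeast cell can pass a scatter gate, has stopped making reporter, and may give off red fluorescence. It can therefore land in the stress-only quadrant. With 1 M sorbitol plus this much pheromone, I should expect about a third of the cells to be dead by two hours, enough to create a convincing false population. Collecting more events would not remove it.

My most useful change is switching to 0.75 M KCl, which should bring death down to something like one in twenty.

First, I will prepare a dosing solution of 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor in normal-strength synthetic complete medium. Each combined-treatment well gets 100 µL of this and 100 µL of log-phase culture. Other wells get plain medium, pheromone only, or KCl only, and I will duplicate the layout with reporter-free cells to locate spurious signals.

Next, I will check survival under the microscope. Aliquots taken before dosing, at two hours, and at the finish get 0.01% methylene blue, and I will record the blue share of several hundred cells. My expectations rest on one laboratory background, so these counts take priority. If KCl losses are much higher than expected, the control wells will guide which dose I lower, with 0.5 M as a gentler salt setting.

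On the cytometer, I will gate out dead cells with a viability dye read in a separate channel, after checking it against a heat-killed sample. I will report the gated-out fraction with the quadrant percentages.

Finally, I will take readings across about three hours to separate delayed induction from suppression. If a silent or red-only cloud remains, I will confirm that it is alive before giving it a biological meaning.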